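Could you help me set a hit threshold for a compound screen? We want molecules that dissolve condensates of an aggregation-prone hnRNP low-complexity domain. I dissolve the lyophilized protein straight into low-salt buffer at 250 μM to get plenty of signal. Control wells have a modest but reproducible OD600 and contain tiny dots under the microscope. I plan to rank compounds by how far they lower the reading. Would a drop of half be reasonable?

Settle the protein concentration before any cutoff. At 250 μM, your domain may be trapped as small, nonfusing droplets that scatter poorly despite being far above saturation. A compound that worsens this could score as a dissolver.

Support for this effect is sparse, so check yours: halve the concentration with matching buffer and watch several minutes for bigger droplets and higher OD600. Then titrate in doublings from the first appearance of droplets, holding pH and age constant. Screen within the possibly narrow range where droplets merge, set your cutoff from controls there, and confirm hits by imaging.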